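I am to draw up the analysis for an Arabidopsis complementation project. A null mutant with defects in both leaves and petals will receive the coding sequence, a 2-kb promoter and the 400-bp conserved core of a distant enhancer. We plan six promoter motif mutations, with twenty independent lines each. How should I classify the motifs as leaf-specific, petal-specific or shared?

The enhancer will arrive without its surroundings. A stripped-down gene may work with so little margin that any small loss looks like an absolute requirement. If petal rescue is marginal here, a motif that mainly serves leaves could land in my "shared" column.

I can't know that for this locus, but there is a precedent in Lotus NIN. Mutating an infection motif also removes nodules when the enhancer fragment is 1 kb, yet leaves them when it is 5 kb, possibly because the flanks contribute binding sites.

So the classification needs a baseline test first. I'll request intact constructs with the core alone and with several kilobases of native sequence around it, score leaves and petals separately, and have the mutations built on whichever is nearest wild type for both. No motif gets labelled "shared" until it has been retested with a longer fragment.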